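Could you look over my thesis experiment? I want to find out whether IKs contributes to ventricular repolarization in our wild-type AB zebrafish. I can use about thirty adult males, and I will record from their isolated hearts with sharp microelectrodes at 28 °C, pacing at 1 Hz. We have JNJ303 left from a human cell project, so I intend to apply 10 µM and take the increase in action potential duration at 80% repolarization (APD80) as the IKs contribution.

Change the drug before you use any fish. You can expect JNJ303 to lengthen APD80, but 10 µM hardly touches expressed zebrafish Kv7.1/KCNE1, so you could not call that increase IKs. Some other, unidentified target is the likely explanation. Greater sensitivity of native channels short of KCNE1 is less likely but has not been excluded.

Order chromanol 293B, which blocks the fish channel, and E4031 to suppress IKr. Then work as follows.

First, divide the hearts among E4031 plus chromanol, E4031 only, chromanol only and vehicle. In every recording, measure APD25 as well as APD80, and take their difference as phase 3.

Second, give both E4031 groups 10 µM for 30 minutes, then record a fresh baseline. Keep the other hearts on the same clock.

Third, add 100 µM chromanol to its two groups, leaving E4031 in wherever it was present. Record all groups 10, 20 and 30 minutes later.

Fourth, calculate each heart's percentage APD80 change from that fresh baseline, and compare chromanol with and without E4031 at each time, using the controls to judge drift. Alone, chromanol may do too little to detect. Expect roughly twice the effect with IKr blocked, though that gain lacks firm statistical backing and counts only as support.

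Fifth, see whether the extra time falls in phase 3, as it should with chromanol. JNJ303 mainly delays the early part.

Finally, for direct evidence, inject oocytes with 50 ng of zebrafish cRNA, either KCNQ1 alone or KCNQ1 and KCNE1 at 3:1 by weight. Under voltage clamp, test 0.01 to 100 µM and check for block at your heart concentration.

A flat response would not show that your fish lack IKs. Name the current in your thesis if the effect grows under E4031, falls late and is matched by channel block. If any of those is missing, report only the duration changes.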